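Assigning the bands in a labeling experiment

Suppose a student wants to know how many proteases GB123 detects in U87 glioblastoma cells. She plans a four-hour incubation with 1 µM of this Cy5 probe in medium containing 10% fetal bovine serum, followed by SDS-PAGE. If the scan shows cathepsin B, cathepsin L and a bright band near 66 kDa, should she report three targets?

She should report two. In glioblastoma cells cultured with serum, the upper band is labeled just by an analog as well: GB125, whose reactive warhead is replaced by an inert amide, marks it strongly. The protein appears to be serum albumin. Why its label withstands SDS is unknown, but surviving the gel clearly does not prove activity.

The procedure is to label sister cultures with GB123 and GB125, load adjacent lanes, and reject bands that are strong in both. She should then measure cathepsins B and L one at a time, far down the gel, and mark the 66 kDa band as background.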